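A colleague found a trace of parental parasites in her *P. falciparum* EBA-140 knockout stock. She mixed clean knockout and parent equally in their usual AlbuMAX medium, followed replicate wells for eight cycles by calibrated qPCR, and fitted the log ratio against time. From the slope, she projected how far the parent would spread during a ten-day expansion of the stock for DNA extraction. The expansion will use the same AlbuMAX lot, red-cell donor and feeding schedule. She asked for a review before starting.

Most people would project forward from the fitted slope, as she did, and that is correct here. A single medium becomes a problem when its result is read as the general cost of losing an invasion ligand, since a slight disadvantage in AlbuMAX can be a severe one in human serum. Such a claim needs parallel competitions with lines adapted to each supplement. Her forecast, however, concerns an expansion under the very conditions she measured. A serum arm would describe conditions that this stock will never meet.

She should proceed with the ordinary calculation. With p as the knockout fraction, s is the negative slope of ln[p/(1−p)] per 48-hour cycle. Ten days is five cycles, so the present ratio of parent to knockout will be multiplied by exp(5s). If the resulting ratio is R, the parental fraction at harvest will be R/(1+R).

She can repeat the calculation with the upper confidence limit of s for a cautious estimate. If that meets her purity requirement, she should expand the stock and genotype the harvest as usual.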